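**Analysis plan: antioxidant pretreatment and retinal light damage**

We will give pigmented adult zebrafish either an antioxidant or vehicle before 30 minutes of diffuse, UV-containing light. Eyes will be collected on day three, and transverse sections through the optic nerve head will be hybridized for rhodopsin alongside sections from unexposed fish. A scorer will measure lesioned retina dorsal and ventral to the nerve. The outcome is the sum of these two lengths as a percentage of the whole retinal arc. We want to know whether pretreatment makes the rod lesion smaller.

**Choice of landmark.** The starting point matters when damage is to be attributed to one retinal half. The nerve head lies ventrally, and in this lesion model counts on its two sides show only dorsal rod loss, whereas the central band is mostly ventral when measured from the middle of the arc. A comparison of halves would therefore call for division at half the arc length.

Our outcome adds the two sides together. Moving the divider takes some length from one term and gives exactly that length to the other. The sum stays the same, as does the whole arc in the denominator, so the nerve is a sound place to measure from.

**Procedure.**

1. Code the slides so that the scorer does not know the treatment.
2. Trace the retina from its dorsal margin to its ventral margin, following the curve, and record the length as L.
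3. Mark the borders of the region in which rhodopsin signal is reduced by at least 50%. Rod loss is partial and fades gradually, so hold this threshold constant in both groups.
4. Measure the lesioned length dorsal to the nerve, D, and the lesioned length ventral to it, V, along the same trace. Include only tissue inside the lesion borders, and enter zero for a side with none.
5. Calculate total extent as 100 × (D + V) ÷ L.
6. Average the sections from each fish, and estimate the difference between treatment groups with the fish as the unit of analysis.

**Reporting.** The result will be described as the percentage of the arc occupied by the rod lesion, which is a measure of length and not of the proportion of rods lost. The raw data columns will be headed "dorsal to nerve" and "ventral to nerve". We will measure from the nerve as planned and compare the summed extents.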